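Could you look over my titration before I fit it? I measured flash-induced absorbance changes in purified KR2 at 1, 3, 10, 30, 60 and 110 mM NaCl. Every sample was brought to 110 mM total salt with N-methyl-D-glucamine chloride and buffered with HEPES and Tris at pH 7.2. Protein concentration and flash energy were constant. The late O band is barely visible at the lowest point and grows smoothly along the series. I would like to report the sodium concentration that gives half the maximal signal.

Most people would start by plotting O amplitude against sodium and fitting a saturation curve, and that is right for your samples.

Such a fit goes wrong when KCl makes up the balance of the salt. KR2 can pump potassium weakly, so the lowest sodium points then carry an extra signal. Reports on that effect are mixed, and it should be checked in any preparation containing potassium. Your balancing cation is N-methyl-D-glucamine, which is not transported, and your buffer brings in no potassium. With pH and ionic strength also fixed, you can assign the growth to sodium.

1. Subtract the pre-flash baseline from every trace and average the repeats for each sample.
2. Read the peak of the late band at the same wavelength throughout. Average over a short window so that noise does not inflate the weakest peaks.
3. Fit S = S₀ + ΔS × c/(K + c), where S is the amplitude, c is the sodium concentration, S₀ is an offset and ΔS is the maximal increase. K is the concentration giving half of that increase.
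4. Inspect the residuals for systematic curvature, and obtain a confidence interval for K, preferably using independent preparations.
5. Check that the curve bends clearly toward a plateau. If it is still nearly straight at 110 mM, K and ΔS cannot be determined separately, and you should give only a lower bound for K.

The last step matters most for the reliability of your number. Report it as the apparent half-saturation concentration of the O signal at pH 7.2, together with the temperature and detergent. O accumulation depends on both formation and decay, so K need not equal a binding constant or the half-saturation of transport. The data you already have are the right ones for the quantity you asked about.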